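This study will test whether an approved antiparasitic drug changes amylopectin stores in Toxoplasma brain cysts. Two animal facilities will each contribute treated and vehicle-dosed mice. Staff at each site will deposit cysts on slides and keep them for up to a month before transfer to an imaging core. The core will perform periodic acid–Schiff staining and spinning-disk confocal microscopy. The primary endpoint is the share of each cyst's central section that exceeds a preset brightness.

Specimen eligibility. Both facilities will use a 30-minute fixation in 4% paraformaldehyde in phosphate-buffered saline (PBS), followed by storage and transport in PBS at 4 °C. Only slides handled this way will enter the primary analysis.

Rationale. Although methanol at −20 °C would be convenient, water-insoluble amylopectin needs no alcohol to keep it in place, and cysts fixed and held in methanol emit less light after staining. Confocal optics cannot restore that signal. Even if both arms were dimmed alike, fewer pixels would cross our threshold, which could distort the size of the drug effect while leaving its direction intact.

Estimation. Laser power, exposure and threshold will stay constant. For about 30 randomly selected cysts per mouse, we will divide above-threshold pixels by total cyst pixels. Mouse averages will be compared between arms, adjusting for facility.

Deviations and uncertainty. Any slide exposed to methanol, even after paraformaldehyde, will be reported separately without rescaling, since the dimming has no established magnitude. Stability in PBS is uncertain, so sister slides will be assessed after one day and one month.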